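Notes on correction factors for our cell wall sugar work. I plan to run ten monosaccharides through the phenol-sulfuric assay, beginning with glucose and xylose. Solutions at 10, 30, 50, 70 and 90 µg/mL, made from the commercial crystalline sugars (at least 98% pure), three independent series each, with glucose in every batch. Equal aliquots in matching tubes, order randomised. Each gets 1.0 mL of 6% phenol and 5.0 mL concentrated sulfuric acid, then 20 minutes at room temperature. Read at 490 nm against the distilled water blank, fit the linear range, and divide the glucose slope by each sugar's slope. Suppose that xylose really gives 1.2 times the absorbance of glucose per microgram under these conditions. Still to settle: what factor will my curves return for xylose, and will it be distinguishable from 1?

Each slope is absorbance per weighed microgram, so the ratio reflects relative colour yield as long as the solids are essentially all sugar. Moisture could skew that, but crystalline anhydrous glucose and xylose normally hold well under 1% water, and at 98% purity or better the ratio could shift by only about 2%. Erasing the difference would need xylose to be roughly one-sixth water.

The curves should return 1/1.2, or about 0.83. With slope scatter of a few percent, three independent series should place it within roughly 0.05 to 0.1 of that, distinguishable from 1. Multiply glucose-equivalent readings by 0.83 to obtain xylose.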